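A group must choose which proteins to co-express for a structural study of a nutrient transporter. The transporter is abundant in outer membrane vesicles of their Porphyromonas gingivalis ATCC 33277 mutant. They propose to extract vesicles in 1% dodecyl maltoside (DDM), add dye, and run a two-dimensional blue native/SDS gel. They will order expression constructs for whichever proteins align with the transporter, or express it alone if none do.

**1. How could this plan produce the wrong order?**

Vesicle extract loaded as it stands smears in the native dimension, leaving most proteins unresolved. Real partners may then show no clear alignment, even in an abundant complex, and the group could leave a subunit out of its constructs.

**2. What change would help most?**

One wash before the dye greatly improves the separation. Reasonable starting conditions are a tenfold dilution in cold native sample buffer containing 0.5% DDM, followed by cold centrifugation at about 3,000 × g on a 100 kDa ultrafilter until the original volume is restored. They should redetermine protein concentration, test the filtrate for the transporter, and add 0.5 µl of 5% Coomassie G-250 per 20 µl just before loading.

**3. Which evidence should determine the constructs?**

Distinct, aligned spots identify candidate partners, whereas a streak cannot show that the transporter is solitary. Smaller assemblies may be pieces of a dissociated complex. The group should hold the order until it can choose subunits from a resolved gel of washed extract.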